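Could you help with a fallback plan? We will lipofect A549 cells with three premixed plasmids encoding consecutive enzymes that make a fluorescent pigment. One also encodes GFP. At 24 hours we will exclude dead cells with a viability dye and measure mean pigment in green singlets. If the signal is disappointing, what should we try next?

Most people would blame dying cells for dragging down the mean, but your dye removes those. I am more concerned that you are averaging over a population presumed to be fully treated. Any members that a treatment has not reached carry on as before and shrink its apparent effect. Fly researchers meet this when a death gene clears nearly all targeted neurons by adulthood, yet leaves much of their material present during development, possibly still signalling to neighbours.

Your unreached members are green cells missing an enzyme. They add to the count without finishing the pathway, so you could discard perfectly good enzymes.

Don't raise the DNA dose, which adds toxicity without improving co-expression. Lipofected cells already hold thousands of copies, yet, for reasons unknown, only about half of those expressing anything express all three plasmids. Put a separate reporter on each, in channels away from your pigment. Set each gate using cells given only the other two plasmids, then compare pigment in triple-positive, partial and negative cells before changing any enzyme.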